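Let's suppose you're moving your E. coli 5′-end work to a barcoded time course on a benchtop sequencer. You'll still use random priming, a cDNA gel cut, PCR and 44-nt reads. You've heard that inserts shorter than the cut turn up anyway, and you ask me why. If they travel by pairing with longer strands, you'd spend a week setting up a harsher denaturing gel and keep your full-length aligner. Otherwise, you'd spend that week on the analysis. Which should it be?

The cause isn't known. Short fragments might pair with longer ones, or they might diffuse into the slice, but neither explanation has been demonstrated. So spend the week on the analysis, which recovers the reads however they got there.

You're making the same kind of library, and you should plan for about half the reads to carry adapter. A full-length aligner throws those away, taking the most from loci whose inserts are mainly short.

First, sample the raw reads from each time point, find the 3′ adapter, and plot where it starts. If you hardly see it and nearly all reads align, carry on normally. If you see plenty, match whole reads exactly and bank the hits. Drop one base from the 3′ end of the rest, match again, and keep going. Notice that the 5′ end, the thing you're measuring, never moves.

How far down do you go? A sequence of k bases finds about 2G/4^k accidental matches in a genome of G bases. For E. coli, that's about 35 at nine bases and 0.03 at fourteen. Start with a limit of fourteen to sixteen, and believe only lengths where real reads clearly outmap shuffled ones.

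Now count by position, strand and matched length. A read with n locations gives each one 1/n, and you keep a second tally for unique reads. Call an insert short only when you see adapter after the match, since a miscalled base also ends a match. With too few bases left to tell, record the position and leave the insert length blank.

Finally, at each length, divide a region set's share of mapped reads by its share of the genome. Uniform coverage gives one. Include non-promoter controls, and accept differences that survive in unique reads of trusted lengths. Keep your present gel, and build that pipeline this week.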